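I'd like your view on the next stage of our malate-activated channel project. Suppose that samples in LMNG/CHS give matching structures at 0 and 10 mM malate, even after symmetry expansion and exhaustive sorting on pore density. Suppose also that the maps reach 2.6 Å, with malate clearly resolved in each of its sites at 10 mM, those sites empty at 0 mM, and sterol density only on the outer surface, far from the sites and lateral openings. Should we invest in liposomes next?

Yes, go on to membranes. Matching structures call for a new purification when cholesteryl hemisuccinate (CHS) has its succinate group in the malate sites, as happens with Arabidopsis ALMT9 in detergent. In the maps you describe, malate itself fills those sites, they are vacant without it, and no CHS lies near them or the lateral openings. You have also sorted the pore thoroughly. That leaves the absent bilayer or voltage as a sensible thing to test. Keep your purification, reconstitute into liposomes, and compare the two malate conditions with and without a membrane potential.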